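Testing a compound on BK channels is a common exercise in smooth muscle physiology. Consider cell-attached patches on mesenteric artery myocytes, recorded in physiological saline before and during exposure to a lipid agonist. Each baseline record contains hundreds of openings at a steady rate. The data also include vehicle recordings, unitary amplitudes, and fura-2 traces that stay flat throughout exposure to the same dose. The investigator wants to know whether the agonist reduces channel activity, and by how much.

A quick before-and-after comparison can miss inhibition when an agonist raises calcium, which stimulates BK channels, and resting openings are scarce. Such cases call for holding calcium high with ionomycin first. Here the fura-2 signal is flat and openings are plentiful, so compare the existing records directly.

For each period, calculate NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is total time. Report inhibition as 1 − NPo(agonist)/NPo(baseline). As usual, compare with vehicle and check that unitary amplitude stayed steady.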